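What a compartment holds depends on what leaves it as well as what enters. Cultured fly cells, for example, begin returning ingested fluorescent dextran to the medium within minutes. An actin inhibitor that slows both uptake and return can appear inert after prolonged labelling, and the outward flow must be measured separately to see why. Any assay that reads one rate from contents alone is similarly exposed.

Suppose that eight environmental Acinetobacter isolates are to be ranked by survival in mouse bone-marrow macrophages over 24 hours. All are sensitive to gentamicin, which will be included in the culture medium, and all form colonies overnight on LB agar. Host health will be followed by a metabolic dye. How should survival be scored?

Here bacteria take the place of dextran, and Acinetobacter too can pass back out. Unlike dextran, it is destroyed on arrival, so an isolate that exits often would appear readily cleared, possibly with no change in the dye. Whether these eight differ in exit must be tested with the antibiotic briefly withdrawn.

Take baseline lysates after high-dose gentamicin, and maintain other wells at a low dose. About two hours before harvest, wash twice and add drug-free medium. Plate supernatant and lysate separately, and rank by the share of baseline retained, showing release alongside. Test every isolate for multiplication by plating macrophage-free supernatant at intervals, because optical density is too insensitive. If numbers climb, shorten the window. Twenty minutes can suffice for Acinetobacter, provided that release remains detectable with these isolates.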